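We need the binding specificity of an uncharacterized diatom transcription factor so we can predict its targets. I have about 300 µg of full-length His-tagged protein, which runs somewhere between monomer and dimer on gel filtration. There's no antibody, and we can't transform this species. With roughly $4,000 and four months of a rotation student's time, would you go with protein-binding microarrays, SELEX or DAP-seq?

I'd go with DAP-seq. It gives you both a motif and candidate genomic targets, needs no antibody or transformation, and is cheap on a typical diatom genome. It also accommodates the longer site a dimer might bind.

1. Shear genomic DNA, ideally from an axenic culture, to about 200 bp and ligate adapters.
2. Pilot roughly 0.1, 0.5 and 2 µg of protein on magnetic cobalt or nickel beads with 100 ng of library. Avoid EDTA, and freeze the remaining protein in single-use aliquots.
3. Run three replicates at the best amount, with input and beads-only controls, at 5 to 10 million read pairs each. Include a PCR-amplified library to check for methylation effects.
4. Find the motif in the top 600 peaks, then confirm a few sites by gel shift with mutated competitors.

That should fit within about $2,500 and three months. Rank targets by peak strength, promoter proximity and any available coexpression data.

If the pilot shows no enrichment, spend the remainder on three or four rounds of SELEX with sequencing, since repeated selection can recover weaker specificity. Consider it too, with long random inserts, if many strong peaks fit your motif poorly, since peaks are often too few to reveal dimer motifs. Learn those at full length and test each half by mutation, because in some tight dimers one half stops resembling the monomer motif. SELEX would also be my first choice if you lack a usable genome assembly. Microarrays are attractive if a collaborator runs them routinely, but universal designs handle sites longer than about 10 bp poorly.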